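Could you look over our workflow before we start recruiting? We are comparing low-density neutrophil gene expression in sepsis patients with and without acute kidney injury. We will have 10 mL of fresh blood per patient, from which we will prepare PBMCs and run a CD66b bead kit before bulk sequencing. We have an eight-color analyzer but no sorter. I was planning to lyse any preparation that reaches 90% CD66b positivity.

In sepsis, CD66b can appear on two PBMC populations: strongly on CD14⁻CD15⁺ granulocytic cells and weakly on CD14⁺CD15⁻ monocytic cells. Your kit can recover both, so a mixture could easily meet your threshold. I would proceed as follows.

1. Deplete CD14⁺ cells before CD66b selection, since your question is specific to neutrophils and you cannot sort.
2. Examine every patient's PBMCs and finished preparation for CD66b and CD14, together with viability, CD15, CD11b, CD33 and HLA-DR. There is no dependable estimate of how many monocytic cells to expect.
3. Include monocytes when gating live singlets, and establish positive boundaries with fluorescence-minus-one tubes. Base acceptance on the CD66b-high CD14⁻ percentage, and log the remaining CD66b-low CD14⁺ percentage.
4. After sequencing, see whether VCAN and CSF1R rise with that residual fraction. Monocytes generally yield more RNA than mature neutrophils, so a small remainder can matter.
5. Repeat the kidney injury comparison with the monocytic fraction as a covariate. Be cautious about assigning any difference that disappears to neutrophils.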